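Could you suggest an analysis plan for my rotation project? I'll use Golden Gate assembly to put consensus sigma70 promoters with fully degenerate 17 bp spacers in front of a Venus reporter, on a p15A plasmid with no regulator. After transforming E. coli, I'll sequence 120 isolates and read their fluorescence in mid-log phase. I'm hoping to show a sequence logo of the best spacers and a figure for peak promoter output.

Your data will arise in two stages: a plasmid first has to establish a colony, and only then gets measured. With this design, the clones that emerge are heavily skewed toward the extended −10 motif. It will stand out in your logo, but dim isolates are enriched too, so that won't show it adds strength. Using the dim isolates as background would simply hide the shared bias.

Set up two extra assemblies on the same day, one with your degenerate pool but no boxes, and one with 15 bp spacers. Don't substitute a weaker ribosome binding site, which can't be relied on to protect the library. Transform equal DNA amounts into one batch of cells and record colony numbers. Sequence isolates from each, then tabulate motif frequencies by position beside the chance values.

Matching yield and composition let you analyze normally. If only yield is low, redo the assembly. Skew without boxes points to synthesis or cloning bias. If just your main library is skewed, caption the logo as coming from selected clones and give your peak output as a lower bound.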